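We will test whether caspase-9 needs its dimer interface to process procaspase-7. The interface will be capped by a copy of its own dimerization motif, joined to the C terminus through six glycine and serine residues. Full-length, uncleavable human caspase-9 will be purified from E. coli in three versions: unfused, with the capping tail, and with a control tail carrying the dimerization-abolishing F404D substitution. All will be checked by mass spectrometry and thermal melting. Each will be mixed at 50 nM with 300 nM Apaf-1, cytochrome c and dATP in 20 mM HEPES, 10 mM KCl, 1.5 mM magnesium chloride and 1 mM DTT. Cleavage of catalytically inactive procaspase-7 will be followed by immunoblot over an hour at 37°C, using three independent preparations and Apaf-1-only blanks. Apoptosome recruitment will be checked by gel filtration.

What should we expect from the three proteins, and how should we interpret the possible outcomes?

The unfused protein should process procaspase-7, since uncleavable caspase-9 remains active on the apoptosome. The native tail should reduce that activity if it reaches the interface and the interface matters. For the control, I need to consider how much affinity a tethered ligand must lose before it lets go. Its site stays mostly occupied until the dissociation constant approaches the tail's effective concentration, which could be several millimolar. A substitution can eliminate detectable dimerization without meeting that standard. Moreover, F404D alters both sides of a homodimer but only one side of the contact between tail and enzyme. There is consequently a real risk that both tails shut down cleavage by the same specific mechanism.

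I would make a version with the same linker and a shuffled motif, keeping its composition while breaking the spacing of its contact residues, and compare all four under your exact conditions. Conclude that processing needs this surface if the native tail blocks and the shuffled version works like unfused protein, even if the F404D tail blocks too. If nothing inhibits, capping may simply have failed.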